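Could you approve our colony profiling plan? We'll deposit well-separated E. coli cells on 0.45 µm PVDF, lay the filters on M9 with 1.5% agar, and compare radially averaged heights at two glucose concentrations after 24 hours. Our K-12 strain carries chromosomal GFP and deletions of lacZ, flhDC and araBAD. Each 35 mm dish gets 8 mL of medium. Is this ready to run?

I paused over the fact that your cells never touch the agar. A firm base can't be trusted to immobilize something living on another layer above it. Flagellated E. coli move on PVDF and form lopsided colonies, so one normally deletes fliC before averaging radially.

That problem requires working flagella, though, and your strain lacks flhDC, the master regulator needed to express the flagellar genes. It builds none at either glucose concentration, so removing the flagellin gene would accomplish nothing. Go ahead with the strain you have, image both groups at 24 hours, and average the profiles as planned.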